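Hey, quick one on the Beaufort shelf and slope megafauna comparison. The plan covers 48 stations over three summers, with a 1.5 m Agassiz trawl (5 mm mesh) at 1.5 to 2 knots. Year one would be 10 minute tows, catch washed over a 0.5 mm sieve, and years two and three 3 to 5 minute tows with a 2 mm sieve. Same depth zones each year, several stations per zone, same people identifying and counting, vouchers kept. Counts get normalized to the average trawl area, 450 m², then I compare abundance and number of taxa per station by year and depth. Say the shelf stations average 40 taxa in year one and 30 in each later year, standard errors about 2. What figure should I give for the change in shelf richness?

Your drop of 10 taxa coincides with two gear changes, so consider what each does to the catch. Year-one tows cover roughly 700 to 900 m², against 200 to 450 m² later. Scaling to 450 m² adjusts abundance, but leaves every rare taxon from the longer tow on the list. With a rough species-area exponent of 0.2 to 0.3, towing 2.5 times farther gives about 20 to 30% more taxa. Your year-one excess is 33%, so this could explain most of it.

The sieve pushes the same way. A 5 mm net might seem to make it irrelevant, but a mud-clogged cod end retains small molluscs, crustaceans and worms, which a 0.5 mm sieve keeps and a 2 mm sieve partly loses. Using the same identifiers fixes neither bias.

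I wouldn't give any figure as an ecological change. The raw difference is −25%, or −10 ± 3 taxa (standard error), but an unchanged shelf could readily produce it. Only years two and three are comparable, and they show no change. Use the same tow duration and sieve throughout. If year one is already collected, exclude animals that would pass 2 mm and rarefy the raw counts to a common effort, ideally calibrated with paired long and short tows.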